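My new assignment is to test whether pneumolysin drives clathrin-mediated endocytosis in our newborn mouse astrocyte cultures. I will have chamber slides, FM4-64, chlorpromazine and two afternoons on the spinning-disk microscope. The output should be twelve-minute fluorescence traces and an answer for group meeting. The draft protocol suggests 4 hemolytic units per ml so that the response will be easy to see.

The dose is the first thing I need to change. With that much pneumolysin I should expect chlorpromazine to harm the glia further and leave uptake uninhibited. I might then tell everyone that clathrin is irrelevant, when the same drug does inhibit at about 1 hemolytic unit per ml. I will work there from the outset.

Testing the drug on healthy cells cannot reveal harm that takes both agents. I therefore need chambers with neither, each one and both, and a propidium iodide count over total cells for all four during those twelve minutes. A transferrin pair will tell me whether my drug stock works.

I will divide traces by their opening frames, then by the corresponding toxin-free trace, which is chlorpromazine alone for the double treatment. That only corrects baseline uptake, so the counts still decide whether I can interpret it.

If the double treatment adds damage or fails to inhibit, the second afternoon goes to both measurements with less toxin. If it lowers uptake with damage unchanged, I will replicate it and present a clathrin contribution at that dose.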